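No-peptide wells are meant to show what immunized mice's spleen cells secrete at rest. A proprietary medium can itself stimulate one group's cells, possibly through cross-reaction with an ingredient, so they seem to have been activated in the animal.

Likewise, a sphingosine kinase 1 inhibitor may affect cultured cells only at high, unselective doses. Serum possibly replaces the enzyme's lipid product, making the enzyme seem unimportant. In both cases, a supposedly deprived sample may have another supplier.

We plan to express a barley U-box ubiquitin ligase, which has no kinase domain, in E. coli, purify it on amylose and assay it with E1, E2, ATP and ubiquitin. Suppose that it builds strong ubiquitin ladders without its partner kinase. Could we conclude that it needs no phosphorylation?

Not yet, because withholding one source of an input says little while another remains.

- Omitting peptide, or inhibiting the enzyme, corresponds to omitting the partner kinase.
- Medium or serum corresponds to the bacterial host.
- Unprompted secretion corresponds to the ladder, which could conceal a real dependence.

Changing the liquid won't help here, since phosphate is covalently attached.

A ligase can be phosphorylated on Ser/Thr and active straight from E. coli, probably through host kinases, though the evidence is thin. Treat some with lambda phosphatase for two hours at 30°C, beside a mock. Repurify, then give a portion kinase and 0.2 mM ATP for an hour. Blot and assay these alongside as-purified protein. Loss and recovery would suggest dependence, whereas activity surviving verified dephosphorylation would justify independence in this assay.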